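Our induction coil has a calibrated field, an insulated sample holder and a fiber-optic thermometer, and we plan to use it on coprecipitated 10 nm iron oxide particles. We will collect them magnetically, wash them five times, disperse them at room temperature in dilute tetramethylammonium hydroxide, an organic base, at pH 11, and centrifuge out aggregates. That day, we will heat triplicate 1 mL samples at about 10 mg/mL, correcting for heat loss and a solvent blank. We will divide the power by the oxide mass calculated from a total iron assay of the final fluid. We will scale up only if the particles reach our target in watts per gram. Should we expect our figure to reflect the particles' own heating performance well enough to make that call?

Watts per gram can go wrong through either the heat or the mass, and the mass depends on whether the assayed iron really sits in particles. Dissolved iron would count in the assay while contributing no magnetic heating. In acid that could matter, but at pH 11 iron oxides are extremely insoluble, and tetramethylammonium does not chelate iron. Five washes remove leftover salts, and assaying the final fluid accounts for whatever the centrifuge removed. Essentially all the measured iron should be particulate.

Fresh 10 nm magnetite does oxidize toward maghemite in air. Magnetite is about 72.4 percent iron by mass and maghemite about 69.9 percent, so choosing the wrong formula shifts the calculated mass by only 3 to 4 percent. Oxidation also lowers magnetization somewhat, but both phases are strongly magnetic, and conversion within a day in room-temperature base should be partial. Whatever has occurred is a property of the material actually made.

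Next I consider whether the particles cluster or settle during heating. With an oxide density near 5 grams per milliliter, 10 mg/mL occupies about 0.2 percent of the volume, putting average neighbors roughly six diameters apart. Magnetic attraction between 10 nm cores is at most comparable to thermal energy even at contact. Their surfaces are strongly negative at pH 11, well above the isoelectric point near 7, so they repel each other. Absorbed carbon dioxide will lower the pH gradually, but is unlikely to erase that margin during ordinary same-day handling.

As for the heat, even 20 watts per gram would deliver 0.2 watts to a milliliter, warming it nearly three degrees per minute, which is easily resolved. The optical probe does not heat in the field, and the blank and loss correction cover coil warmth and cooling.

Your figure should reflect the particles' own performance at the field and frequency used, and I am confident enough to base the scale-up decision on it. Go ahead as planned.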